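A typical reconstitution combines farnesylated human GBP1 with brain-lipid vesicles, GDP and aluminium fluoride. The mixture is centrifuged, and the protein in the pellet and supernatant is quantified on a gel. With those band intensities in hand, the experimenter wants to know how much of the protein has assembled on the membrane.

Each activated molecule can stay unassembled (U), insert its farnesyl group into a bilayer (M), or bury it within a free polymer (P). Both assembled forms sediment, so ideally:

Pellet fraction = (M + P)/(U + M + P).

This cannot isolate M, and lipid composition decides which term dominates. Folch fraction I favours P despite its negative charge, even with added phosphatidylserine or PI(4,5)P2. To favour M, use brain polar lipid extract or Folch with 25% cholesterol.

Detecting M requires a signal that depends on nearness to lipid, which FRET supplies. Place Alexa Fluor 488 near the C-terminus and 0.5% rhodamine-PE in the membrane. Excite at 495 nm, subtract directly excited acceptor emission, and compute R = I590/(I590 + I520). A clear increase on activation indicates M, while pelleting with unchanged R suggests P.

Electron microscopy should agree, showing M as a roughly 28 nm fringe and P as separate discs and striped stacks. The lipid preference is only qualitative and laboratories report mixed results, so measure R for your own extract against polar extract.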